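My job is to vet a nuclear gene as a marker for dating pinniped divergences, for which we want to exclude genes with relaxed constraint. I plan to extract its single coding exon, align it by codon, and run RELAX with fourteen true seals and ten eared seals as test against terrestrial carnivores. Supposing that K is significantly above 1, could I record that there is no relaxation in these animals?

I would be clearing every member of a group on the strength of one collective score. But a change restricted to some members is easily buried by the remainder. It reminds me of yeast two-hybrid tests, where a true protein interaction may, for reasons still unknown, register in just a few colonies and look negligible once they are mixed with the rest.

My overlooked colonies would be an entire seal family. I could approve a marker that has lost constraint across much of the tree.

A significant K above 1 can come from one family even while the other is significantly relaxed, so I couldn't make that entry yet. I'll test each family with its internal branches, leave its sister unlabelled, and fix the same terrestrial reference for both. Then I'll correct for multiple tests and compare estimates. If both exceed 1, the pooled summary is reasonable. If they conflict, I'll record them separately, marking a nonsignificant result as inconclusive and excluding the gene if either family is significantly relaxed.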